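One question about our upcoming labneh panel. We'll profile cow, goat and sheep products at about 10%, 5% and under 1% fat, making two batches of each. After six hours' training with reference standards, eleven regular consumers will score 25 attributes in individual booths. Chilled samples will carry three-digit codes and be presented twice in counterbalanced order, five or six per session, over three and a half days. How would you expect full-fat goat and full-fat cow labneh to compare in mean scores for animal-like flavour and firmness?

Let's start in the milk and follow the flavour. Goat fat carries more caproic, caprylic and capric acids than cow fat, along with potent branched acids such as 4-ethyloctanoic acid. They smell once released from triglycerides, and although heating largely stops milk lipase, whatever was freed beforehand remains. Fermentation then shifts these acids towards their volatile, protonated forms.

Could we lose them during straining? Some of the shortest acids leave in the whey, but the characteristic goaty ones favour fat, which stays in the curd. Fat retention and chilled serving both dampen aroma release, yet the sample warms in the mouth and the odour thresholds are very low. We would need to lose most of that character to erase the contrast, which is unlikely at 10% fat with panellists trained on references.

Now we follow the protein. Goat milk usually has less alpha-s1 casein and forms a weaker, more fragile acid gel. Straining removes water, lactose and some minerals while retaining most of the casein, although fragile goat curd may shed more fines. Could concentration reverse the ranking? It could if the goat product drained to substantially higher protein content, since matching fat doesn't match total solids. With comparable processing and similar final fat, though, we have no particular reason to expect enough extra protein to overcome the weaker network. Recording solids and protein would help us interpret the size of the gap.

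Finally, we reach the score sheet. Lingering goat flavour could lift the next cow sample's rating, but short sessions and counterbalancing should leave only a slight narrowing of the difference.

So we expect full-fat goat labneh to score clearly higher for animal-like flavour and lower for firmness than full-fat cow labneh. Flavour is the more confident prediction, while the firmness gap will depend more on breed and drainage.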